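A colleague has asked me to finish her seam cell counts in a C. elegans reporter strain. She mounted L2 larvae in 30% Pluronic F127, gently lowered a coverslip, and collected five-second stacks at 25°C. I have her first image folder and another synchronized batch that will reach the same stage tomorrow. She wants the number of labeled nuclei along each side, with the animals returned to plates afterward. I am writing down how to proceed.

These stacks are built one plane at a time while the animal lies in a solution that has gelled on warming. Each nucleus appears in a few neighboring planes, so a reliable count depends on the body staying put until the scan ends.

That becomes a problem with adults. They move about 120 µm in five seconds in gel alone, and about 24 µm with 40 µm spacers. They need flattening to roughly half their width with 30 µm beads to reach 1–2 µm, which they tolerate briefly. These animals are L2 larvae, however, and the gel alone holds larvae still. My colleague's mount is appropriate, and I will keep using it.

1. I will make 30% w/v F127 in cold water, without beads, and leave it at 4°C until needed.
2. I will transfer about ten larvae to 10 µL of buffer on a slide.
3. I will ring the drop with cold solution and coat the coverslip. It sets near 12°C, so assembly should take under two minutes.
4. I will lay the coated side down, flatten the gel only gently, and let it firm up at room temperature.
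5. I will collect stacks with her settings, keeping each session to ten minutes or less.
6. I will remove the coverslip, add buffer to dissolve the gel, and move the larvae to a plate, with unmounted larvae on another for comparison.

Reports on gel mounting are mixed across labs, so I will take the routine short time-lapse of a few animals when setting my crop. Then I can count her stacks and mine in the ordinary way, following each nucleus through adjacent planes, scoring it once, and recording the two sides separately.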